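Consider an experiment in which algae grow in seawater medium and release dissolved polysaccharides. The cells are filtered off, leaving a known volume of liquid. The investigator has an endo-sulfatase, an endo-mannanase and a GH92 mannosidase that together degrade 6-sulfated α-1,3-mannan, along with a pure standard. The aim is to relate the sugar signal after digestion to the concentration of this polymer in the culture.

Follow the polymer from flask to detector. A volume V at concentration C contains a mass CV. Preparation recovers a fraction R, the enzymes achieve a fraction f of the digestion they achieve on pure mannan, and the readout gives k units per mass of digested standard. For the whole sample, the net signal is

S = k × f × R × C × V.

A zero signal says nothing about C unless the other factors are secured.

The decisive factor is f. Ultrafiltration and dialysis select by size, so other polymers stay with the mannan, and f can be zero even with fresh enzymes. Replicates merely repeat that failure. Separate by charge instead: load about 200 mL of filtrate onto an anion exchanger, wash with 1.35 M NaCl, elute with 2.5 M and desalt. For an unfamiliar strain or resin, locate the mannose-rich salt steps by acid hydrolysis. Digest with excess enzymes (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts.

Next comes k. The product is mostly mannose-6-sulfate, so k is tiny for a free-mannose assay. Use PAHBAH to measure reducing sugars, or add an exo-acting mannose-6-sulfate sulfatase first. Obtain k from digested standards, and obtain S by subtracting a heat-inactivated control.

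Measure R by passing a known mass through the procedure, expecting about 0.8. Preparative yield is no substitute.

Finally, test f by spiking equal amounts of mannan into purified sample and buffer. Equal gains indicate that f is near one, giving

C = S / (k × R × V).

A smaller gain in the sample calls for further purification, and a negative remains inconclusive until then. Even a valid negative leaves differently structured mannans possible. Evidence for the inhibition is limited and its agent is unknown, so check your own material with the spike.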